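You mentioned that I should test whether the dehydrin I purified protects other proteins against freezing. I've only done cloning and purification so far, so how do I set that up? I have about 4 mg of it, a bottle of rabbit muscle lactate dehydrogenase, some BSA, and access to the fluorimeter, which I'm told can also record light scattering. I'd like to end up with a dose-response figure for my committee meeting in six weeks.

Freeze and thaw dilute lactate dehydrogenase (LDH) with increasing dehydrin, then measure the surviving activity. This standard assay needs well under your 4 mg, plus NADH and pyruvate.

- Dialyse the LDH and dehydrin into 10 mM sodium phosphate, pH 7.4, since ammonium sulfate or glycerol would distort the result.
- Prepare 50 µL samples with 10 µg/mL LDH and eight dehydrin concentrations from 1 to 500 µg/mL. Include the same series of BSA as a benchmark, LDH alone, and matching unfrozen tubes.
- Freeze in liquid nitrogen for one minute and thaw in room-temperature water for five. Start with three cycles, adjusting until unprotected LDH retains 10 to 30%.
- Dilute about 100-fold into pH 7.4 buffer with 1 mM pyruvate and 0.15 mM NADH, and follow the initial fall in absorbance at 340 nm. On the fluorimeter, use about 20 µM NADH, exciting at 340 nm and reading at 460 nm.

Plot percentage of unfrozen activity against log concentration, and fit a sigmoid for the half-protective dose. Dehydrins often have few aromatic residues, so check that A280 is usable before trusting your concentrations.

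Spend two weeks on the pilot and two on three independent repeats in triplicate, leaving two spare. Scattering, with both monochromators at 500 nm, can make a second panel on aggregate growth, but may need more concentrated LDH. A flat trace after thawing can simply mean that existing aggregates have stopped growing, so take the protective dose from activity. To see whether the dehydrin also keeps LDH soluble, spin the samples hard and compare the supernatant LDH band with the unfrozen control on a gel.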